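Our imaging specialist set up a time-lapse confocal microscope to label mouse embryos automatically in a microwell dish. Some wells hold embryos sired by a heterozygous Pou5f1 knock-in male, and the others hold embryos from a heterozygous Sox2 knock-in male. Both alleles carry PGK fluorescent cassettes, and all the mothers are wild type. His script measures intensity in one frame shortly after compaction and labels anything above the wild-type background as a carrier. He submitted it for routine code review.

The script needs a separate decision time for each locus. A PGK cassette can remain weak until the embryo strongly expresses the gene it sits in, so expect a rise around the 8-cell stage at Pou5f1 and only at the blastocyst stage at Sox2. The chosen frame may suit the first line while labelling nearly all Sox2 carriers as wild type, which would miscall about half that cross. Lowering the threshold risks admitting noncarriers.

Store each host gene's strong zygotic onset as a setting, and return "undetermined" for dark embryos until a validated calling stage. Start with morulae for Pou5f1 and about embryonic day 4.5 for Sox2.

To validate those stages, record a full run, genotype each well, and calculate d, the fraction of carriers above threshold, at each stage. Choose the earliest stage where d approaches one and noncarriers remain negative. The overall positive fraction should be about 0.5 × d.

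Repeat this calibration for new lines or optics. Host timing has only qualitative support from two loci, and brightness and maturation also affect detection.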